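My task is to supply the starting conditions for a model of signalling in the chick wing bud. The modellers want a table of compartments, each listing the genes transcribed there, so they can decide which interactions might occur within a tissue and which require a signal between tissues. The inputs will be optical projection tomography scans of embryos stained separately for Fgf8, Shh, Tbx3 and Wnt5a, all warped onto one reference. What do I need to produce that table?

I could give every combination of overlapping genes its own compartment, but then any boundary error would become a piece of biology in the model. Dark NBT/BCIP signal for Fgf8 maps into the mesenchyme of stage 22 buds and overlaps Shh. I would be inventing a tissue that transcribes both, and the modellers might replace signalling between ridge and mesenchyme with regulation inside one compartment.

Could I just select scans with a clear ridge outline? Stain masking the landmarks is only a candidate cause. Overly wide signal or coarse mapping could do it too, so good anatomy won't certify the boundary.

That means I have to start with the specimens.

1. I'll collect stage-matched embryos for both scanning and sectioning, omitting glutaraldehyde from those destined for fluorescence so that background stays low.
2. I'll detect the Fgf8 DIG probe using peroxidase-linked anti-DIG and an Alexa Fluor 568 tyramide kit, as directed but in volumes large enough for whole embryos. At stage 24 this keeps Fgf8 nearer the ridge and markedly reduces its overlap with Tbx3, with stage itself possibly helping.
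3. I'll use moderate NBT/BCIP to locate broad domains, where a slightly misplaced edge won't alter the table.
4. I'll scan, warp and calculate intersections, holding back every one that involves the ridge or the tissue against it. Tyramide doesn't make warped data reliable at that interface.
5. I'll hybridise sections for those gene pairs and note which layer contains each signal. This step decides the table. Deleting all ridge overlaps would be wrong, because Wnt5a really is there with Fgf8, and the maps can underrepresent it.

I will give the modellers ridge and mesenchyme as separate compartments, with Fgf8 transcription restricted to the ridge. The maps will set the broad extent of each domain, and the sections will set which genes belong to each layer.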